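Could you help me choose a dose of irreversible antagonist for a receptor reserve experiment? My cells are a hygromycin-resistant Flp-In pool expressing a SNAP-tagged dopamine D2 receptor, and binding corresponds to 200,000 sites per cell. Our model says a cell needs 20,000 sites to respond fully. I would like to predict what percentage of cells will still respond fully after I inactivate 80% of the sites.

Measure SNAP labelling cell by cell against parental controls first, in the compartment your radioligand reaches. Scale background-corrected signals to average 200,000, then count the cells above 100,000, since those retain 20,000 after treatment.

Using the mean predicts that everything responds, but neither Flp-In integration nor resistance ensures similar expression. Your pool might span undetectable to very high levels.

Until then, hold the overall mean fixed and simulate 0%, 25% and 50% negatives, with lognormal expressers at CVs of 0.35 to 1.5. If these hypothetical cases favour different doses, stain before choosing.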